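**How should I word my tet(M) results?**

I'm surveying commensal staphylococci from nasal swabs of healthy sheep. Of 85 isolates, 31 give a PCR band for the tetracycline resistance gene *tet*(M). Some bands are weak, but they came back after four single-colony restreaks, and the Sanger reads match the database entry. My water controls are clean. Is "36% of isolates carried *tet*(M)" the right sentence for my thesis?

For now, write "were PCR-positive." Template at a thousandth of carrier level, or far less, can keep producing bands after five restreaks, and it sequences just as a resident gene would. Clean water controls say nothing about DNA accompanying your colonies.

To write "carried," show roughly one or more copies per genome. Take equal amounts of DNA from your earliest pure stocks and run replicate qPCRs for *tet*(M) and *tuf*. Add a confirmed carrier, a noncarrier and an extraction blank, and look at the melts. Get each assay's E = 10^(−1/slope) from Cq versus log10 template. With ΔCq as carrier minus isolate, work out R = E_tet^ΔCq_tet / E_tuf^ΔCq_tuf.

Count isolates that sit near 1 and stay there for about five passages. Those around 0.001 or below, some ten or more cycles late, are trace signals. If any land between, test several colonies. The evidence behind those boundaries is thin, so send representative and unclear isolates for genome sequencing, and check the gene's depth and flanks, including in raw reads.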